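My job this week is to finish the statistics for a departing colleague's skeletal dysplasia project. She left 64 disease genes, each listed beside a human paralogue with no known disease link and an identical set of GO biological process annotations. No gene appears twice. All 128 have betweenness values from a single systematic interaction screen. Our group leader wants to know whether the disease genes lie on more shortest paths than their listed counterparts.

Before running anything, I should ask whether the groups do different jobs. That is the usual trouble with claims about disease gene centrality: a list rich in signalling genes can outrank a random list simply because of where signalling sits in the network. In that situation I would assemble controls by repeated swaps until the term counts lined up.

Her table, however, gives each pair identical process annotations. The counts therefore agree for every term, and so does the number of terms per gene. The summed squared mismatch is already zero. I have no imbalance to remove, and I can use her comparison as it stands.

I will take the betweenness difference within each pair and apply a two-sided sign test, setting ties aside, since betweenness is very skewed. I will give the median difference and the proportion of untied pairs in which the disease gene ranks higher, with its binomial interval. Any excess will be an association beyond annotated function, and I will not describe it as causal.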